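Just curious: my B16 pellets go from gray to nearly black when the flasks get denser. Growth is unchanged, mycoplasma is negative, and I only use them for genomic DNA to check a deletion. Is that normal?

Yes, that's normal. B16 cells make more melanin as they become crowded, so pellets often go from gray to nearly black, and the medium may brown a little too. Pigmentation also varies with the medium, and tends to be stronger in DMEM than RPMI because it contains more tyrosine. With unchanged growth and a negative mycoplasma test, there's nothing to fix, and the color has no bearing on your deletion.

The one practical catch is that melanin can carry through DNA preparations and inhibit PCR. If your reactions work, carry on as you are. If a brownish prep amplifies poorly, dilute the template tenfold or add BSA at about 0.4 mg/mL to the reaction. For a stubborn sample, use a PCR inhibitor removal column, or harvest the next flask at 50 to 70% confluence while the cells are paler. Melanin also absorbs UV, so a fluorescent DNA assay is more reliable than a NanoDrop for tinted preps.

If you score the deletion by the loss of a band, include a control amplicon from another locus so that an inhibited reaction can't pass for a knockout.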